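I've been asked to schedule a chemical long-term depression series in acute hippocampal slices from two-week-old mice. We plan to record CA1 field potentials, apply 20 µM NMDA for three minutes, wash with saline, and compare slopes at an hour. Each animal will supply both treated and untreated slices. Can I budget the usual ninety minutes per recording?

Variation between animals is the obvious concern, but each provides its own control.

What makes me pause is that only rinsing ends the stimulus. A drug retained in tissue can prolong a response that feeds itself. That is probably why some individually recorded neurons in young adult slices never repolarize after NMDA: depolarization lifts the magnesium block while agonist is still present. For those cells I would schedule an immediate five-minute chase with 100 µM APV, to avoid losing recordings.

Our animals, though, are two weeks old, and we are measuring fields. Juvenile field recording is a setting where plain washout has worked, so I have no reason to add a chase or extra slices. I'll allow twenty minutes of baseline, three of NMDA and sixty of washout, which fits the usual slot with a few minutes for setting up.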